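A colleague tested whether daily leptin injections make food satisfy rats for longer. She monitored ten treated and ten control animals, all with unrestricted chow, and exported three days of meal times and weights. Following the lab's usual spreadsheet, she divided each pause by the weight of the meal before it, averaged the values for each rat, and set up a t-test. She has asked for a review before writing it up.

The records are suitable, but this calculation cannot answer her question. Most meals are added to food that has not yet cleared, so their weights understate fullness by varying amounts. Each pause also includes baseline waiting, which division magnifies for small meals. Leptin could therefore raise her score simply by reducing meal size. Keeping only first meals would throw away most of the data.

She should replace the denominator with a running estimate used as a predictor. From zero after a long pause, she can calculate each meal's leftover as max(0, √F − k × gap/2)², where F is fullness after the previous meal and gap is the pause between them. Adding the new meal gives the new F. Both groups need the same k, selected by prediction of held-out control intervals.

She should then regress each complete following interval on F, treatment and their interaction, with a random intercept per rat, separately by lighting phase. The report should compare slopes and waits at matched fullness, repeat this at 0.5k and 1.5k, and acknowledge that slower emptying could resemble heightened sensitivity.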